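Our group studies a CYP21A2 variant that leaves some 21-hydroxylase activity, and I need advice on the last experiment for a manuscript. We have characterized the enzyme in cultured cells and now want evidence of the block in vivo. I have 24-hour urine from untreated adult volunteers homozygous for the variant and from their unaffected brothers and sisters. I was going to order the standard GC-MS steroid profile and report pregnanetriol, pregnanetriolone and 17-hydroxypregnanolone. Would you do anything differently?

Urinary steroid profiles arise when hormones and their precursors are reduced and conjugated, mainly in the liver, and then cleared by the kidneys. What appears therefore depends on both the precursor that accumulates and the way the species processes it.

In mice with this defect, the absence of adrenal CYP17A1 makes progesterone accumulate, and extensive metabolism turns it into tetrahydroprogesterone with three further hydroxyls. That is when a marker list based on people can miss the informative peak. Your donors are human, so their adrenal CYP17A1 supplies 17-hydroxyprogesterone, and your three compounds are the right readout. Order the standard profile.

Check that the collections are complete using the recorded times, volumes and creatinine. Have the laboratory perform its usual hydrolysis, derivatization and calibration with authentic standards. For each marker, report daily excretion and its ratio to the sum of tetrahydrocortisone, tetrahydrocortisol and 5α-tetrahydrocortisol. Compare these with the siblings' values and with reference ranges matched for age and sex, recording menstrual phase where relevant. Raised excretion and raised ratios would support impaired 21-hydroxylation in vivo.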